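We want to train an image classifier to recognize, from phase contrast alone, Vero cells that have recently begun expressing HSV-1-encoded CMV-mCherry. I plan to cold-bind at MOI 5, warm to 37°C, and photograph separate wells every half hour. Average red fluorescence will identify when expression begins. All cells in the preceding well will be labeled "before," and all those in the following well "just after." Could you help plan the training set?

Your labels need attention first, because they assume that a whole well switches on together. Under those conditions, onset is distributed over more than three hours, and it takes about an hour just for the middle half of the cells to start. Neighboring wells will both contain positive and negative cells. Collecting more pictures would simply supply more wrong labels.

I would build the set this way.

1. Seed Vero cells as usual and skip serum withdrawal. It makes no detectable difference to synchrony with the conditions below.
2. Increase the MOI to 20 and allow one hour of attachment at 4°C. Your present dose already reaches almost every cell, so the reason is timing. At 37°C, the increase closes some of the gap between the first responders and the median, with little effect on the central spread.
3. Make the most important change at warming: move rapidly to 39°C and maintain it, including on the microscope. For a CMV reporter in Vero cells at this dose, that concentrates onset into a shorter period without appreciably moving its center.
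4. Photograph mock-infected wells after equal times at 39°C. Heat can affect the cells themselves, and these controls let you see whether the classifier is responding to time spent warm.
5. Follow replicate infected wells in both channels every ten minutes, and determine the window within which nearly all infected cells become red.
6. Use whole-well labels of "off" and "on" only outside that window. Inside it, label each tracked cell by its own first positive frame. The tighter infection supplies more recent onsets in a short imaging session, while tracking identifies which cells they are.

Describe the classifier as recognizing reporter onset at 39°C. The CMV promoter responds to heat, so claiming that native viral transcription has also become more uniform would require single-cell RNA staining at both temperatures. For your stated goal, collect at MOI 20 and 39°C, and draw the "just after" class from the tracked cells.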